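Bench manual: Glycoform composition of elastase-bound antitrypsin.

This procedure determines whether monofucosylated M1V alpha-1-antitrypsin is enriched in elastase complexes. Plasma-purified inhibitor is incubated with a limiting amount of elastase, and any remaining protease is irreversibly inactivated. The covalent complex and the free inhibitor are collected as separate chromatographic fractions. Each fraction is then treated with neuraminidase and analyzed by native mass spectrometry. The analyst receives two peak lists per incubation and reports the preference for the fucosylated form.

Read the enrichment directly from the peak lists. Desialylation distorts this kind of comparison when it precedes the binding reaction, because M1V then loses its core fucose advantage despite keeping the fucose. In this procedure, elastase reacts with fully glycosylated inhibitor, and the fractions are separated before neuraminidase is added. The enzyme cannot change which molecules were captured.

1. **Check that both digests went to completion.** Sialic acid adds 291 Da and two fucoses add 292 Da, so partial digestion confuses the assignments.
2. **Assign the M1V peaks in each fraction.** Keep any M3 signal, 14 Da lower, out of the integration. That variant has no fucose preference and would dilute the result.
3. **Select pairs that differ by 146 Da and are otherwise identical.** This keeps differences in branching out of the fucose comparison. Exclude peaks with overlapping adducts, which inflate intensities.
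4. **Divide the monofucosylated intensity by the non-fucosylated intensity within each fraction.** Working within a spectrum cancels overall differences in recovery and loading.
5. **Divide the complex fraction's quotient by the free fraction's quotient to obtain F.** This is algebraically the same as R(monofucosylated)/R(non-fucosylated), where R is complex intensity over free intensity. A value above one indicates enrichment in the complex.
6. **Combine at least three independent incubations at the same elastase dose.** Repeated injections alone miss variation in the reaction. Report a preference when F exceeds one by more than its uncertainty and the assay tolerance.
7. **Report F as a property of the sialylated starting protein.** That is the form elastase encountered, so enrichment is expected and needs no correction for the later digest. Note that each peak pools molecules that originally carried different numbers of sialic acids, and that F describes relative complex formation without providing an equilibrium constant.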